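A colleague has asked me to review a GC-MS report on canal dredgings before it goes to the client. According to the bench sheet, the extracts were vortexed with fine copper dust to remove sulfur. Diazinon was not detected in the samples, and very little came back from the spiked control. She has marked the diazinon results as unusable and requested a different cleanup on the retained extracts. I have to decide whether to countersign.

Is she blaming copper too quickly? I would wonder that if she had used coarse, acid-activated, well-rinsed granules in the cold, since those generally preserve most diazinon, at least in clean solvent. But the sheet says fine dust, which is the form known to degrade it. The failed spike fits that ordinary explanation, and the nondetects cannot show that the dredgings are free of diazinon. I will countersign and have the retained extracts cleaned without the dust, with a fresh matrix spike to confirm recovery.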